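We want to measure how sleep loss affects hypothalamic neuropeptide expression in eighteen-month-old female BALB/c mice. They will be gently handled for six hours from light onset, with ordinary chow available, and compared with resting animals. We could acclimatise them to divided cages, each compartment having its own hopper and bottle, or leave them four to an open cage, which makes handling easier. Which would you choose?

In both arrangements the animals decide how much to eat while you change how long they are active. A variable left free like that can drift apart between groups, and its effects then get booked to the treatment.

Here that variable is energy balance, which several hypothalamic neuropeptides track. Young C57BL/6J males can lose about 5% of their weight under this procedure, so a hunger response could look like a sleep response. Experience differs among laboratories, and intake may be unchanged or more than doubled. Your older females need their own check.

Choose divided cages, because they let you measure and control each mouse's food. After acclimatisation, pilot both conditions, correcting intake for spillage. Take weights at collection time on two baseline days and after treatment, and calculate each animal's change from its own mean. Where handling increases eating, match intake or empty both groups' hoppers, without assuming that the extra food prevented a deficit. Where it lowers weight, pair-feeding isn't enough, so add resting mice fasted over the same six hours. Weight matching is still unvalidated, so confirm that they lose a similar amount and actually sleep. Then collect all three groups at the same hour without refeeding, and compare the handled mice with each of the others.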